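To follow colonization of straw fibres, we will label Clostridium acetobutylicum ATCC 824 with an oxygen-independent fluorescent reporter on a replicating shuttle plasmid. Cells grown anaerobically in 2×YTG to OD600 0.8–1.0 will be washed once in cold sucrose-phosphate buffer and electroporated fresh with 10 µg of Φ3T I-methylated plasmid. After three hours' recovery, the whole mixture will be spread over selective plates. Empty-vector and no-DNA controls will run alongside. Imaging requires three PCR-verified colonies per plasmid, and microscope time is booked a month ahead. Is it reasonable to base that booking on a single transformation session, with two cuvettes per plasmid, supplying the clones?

We need only three clones per plasmid, so the question is whether anything could push the yield close to zero. The classic obstacle in this organism is the Cac824I restriction enzyme, which cuts at GCNGC. Φ3T I methylation protects those sites, including any in our reporter insert. The method was established in ATCC 824 itself, so we are not assuming that protection carries over to another strain.

The cells also match the usual conditions: anaerobic growth in 2×YTG, harvest during active growth, a cold sucrose-phosphate wash and immediate electroporation. We avoid the losses that come with freezing, and three hours is a normal interval for resistance to be expressed. Because the plasmid replicates, we do not depend on a rare integration event.

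Now we can estimate the margin. From memory, this procedure gives hundreds to many thousands of transformants per microgram. Even at a pessimistic ten per microgram, two cuvettes with 10 µg each would give about 200 colonies, and we are plating everything. Losing one cuvette to arcing and half the remaining colonies at PCR would still leave about 50. The cuvettes share a cell preparation, so they would not protect us from a bad batch, but it would have to be very bad to leave fewer than three.

The reporter could impose a burden, although the usual oxygen-independent reporters are small proteins that clostridia generally tolerate. The empty vector would reveal an insert-specific problem, while the no-DNA plates and PCR guard against background growth. Colonies take a few days to appear, so verification and outgrowth fit comfortably within the month.

We can reasonably book on one session with two cuvettes per plasmid and proceed as planned. The risk of having too few clones is low.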